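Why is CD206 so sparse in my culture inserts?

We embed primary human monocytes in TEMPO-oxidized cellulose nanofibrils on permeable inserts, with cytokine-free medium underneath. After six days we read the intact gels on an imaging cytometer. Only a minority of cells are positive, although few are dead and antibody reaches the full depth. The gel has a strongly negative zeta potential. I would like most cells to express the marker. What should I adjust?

Most people would first increase the charge or stiffen the gel, but that leaves the surface group unchanged. TEMPO oxidation produces carboxylates. With stiffness and substitution held similar, phosphate is about twice as effective at making cells CD206-positive, while sulfate does very little.

Load your inserts with 0.5% phosphorylated fibrils instead. Combine gel and 10× PBS at 19:1, then combine that with a dense cell suspension at 20:1, so the solids barely drop. The evidence is slim and may not transfer to inserts, so compare both gels using one donor's cells, then repeat with others.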